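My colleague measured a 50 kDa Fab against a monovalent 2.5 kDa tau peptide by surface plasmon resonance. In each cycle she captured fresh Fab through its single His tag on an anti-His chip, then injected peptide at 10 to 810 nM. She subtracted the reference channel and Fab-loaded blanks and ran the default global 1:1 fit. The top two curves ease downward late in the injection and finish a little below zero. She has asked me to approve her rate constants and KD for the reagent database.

I would refit before entering these values. The curve shapes suggest that peptide binding is releasing Fab. Her blanks remove only the loss that occurs without peptide, so any extra release stays in the data. At these masses, losing 1% of the Fab cancels a fifth of the maximum signal. Forcing dissociation to zero is then likely to inflate kd, while the early plateau distorts ka.

I recommend the following steps, of which the second and fourth matter most.

1. Confirm that the sag and negative tails grow with concentration, and inspect the reference channel to exclude peptide binding there.
2. Export the subtracted curves and keep each association only up to its plateau, discarding the downturn.
3. Fit those segments to R = Req × (1 − exp(−kobs × t)). Then fit kobs = ka × C + intercept, with C in molar units, to obtain ka.
4. Fit each dissociation to R = A × exp(−kd × t) + offset, starting the clock when injection ends. Leave the offset free to fall below zero, since departed Fab lowers the baseline.
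5. Calculate KD = kd/ka. If the rates are too fast to resolve, fit the plateau heights before any downturn to Req = Rmax × C/(KD + C) and report KD alone.
6. Check that kobs is linear in concentration, that its intercept is compatible with kd, and that kd does not climb with concentration. Repeat with shifted windows and without the 810 nM curve.

The release mechanism is unproven, and this treatment has not been confirmed independently, so some bias may remain. A constant offset also only approximates continuing loss. If her estimates move or the residuals curve, she should repeat the experiment with a firmer attachment, such as biotin capture.

The database entry should list every exclusion, the Fab format and the capture method, since format and capture can both affect affinity. If the eventual assay uses full-length antibody, she should measure that version.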